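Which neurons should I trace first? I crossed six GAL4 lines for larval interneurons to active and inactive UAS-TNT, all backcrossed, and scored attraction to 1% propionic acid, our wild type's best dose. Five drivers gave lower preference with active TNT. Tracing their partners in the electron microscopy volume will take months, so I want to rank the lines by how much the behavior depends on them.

**Best answer:** Hold off on ranking, because all five hits share one parent. The active UAS-TNT strain can apparently weaken attraction without any driver, even after backcrossing and at a dose that saturates wild-type attraction. Inactive TNT cannot reveal this. The evidence comes from one odor and assay, so check your own stocks.

Cross each TNT line to your background strain. Pilot these driverless larvae and your driver/inactive controls over several doses, including 5%. Fix the lowest dose at which all are strongly and similarly attracted.

Then rerun each driver with all four genotypes together, using about 20 plates of 50 larvae per genotype. Fit a two-way ANOVA on driver presence and TNT form. Keep a line only if post-hoc tests put its silenced larvae below both driver/inactive and active alone.

Rank the survivors by (driver/active − driver/inactive) − (active alone − inactive alone), with confidence intervals. The ranking holds only at that dose. Before tracing, check that an unrelated driver with active TNT leaves attraction intact, and confirm your favorite without TNT if you can.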